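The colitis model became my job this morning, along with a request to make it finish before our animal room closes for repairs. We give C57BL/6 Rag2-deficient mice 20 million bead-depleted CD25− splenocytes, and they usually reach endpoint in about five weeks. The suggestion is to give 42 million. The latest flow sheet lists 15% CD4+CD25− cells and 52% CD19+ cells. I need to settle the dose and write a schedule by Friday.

My first instinct is that more of the same mixture should work at least as fast. But that expectation comes from purified CD4 transfers, and half of this mixture is B cells. I need absolute numbers.

At present each mouse gets 20 million × 0.15 = 3 million CD4+CD25− cells. The proposal gives 6.3 million, plus nearly 22 million B cells. The beads also leave CD25−Foxp3+ cells behind. About 6 million conventional cells, 10 million B cells and residual Foxp3+ cells at 1% of CD4 cells can together rebuild regulation, partly through conversion of conventional cells. I could end up with mice that stay healthy for months.

1. I will stain each depleted preparation for CD4, CD25, Foxp3 and CD19, then multiply each fraction by the viable total.
2. I will keep the main cohort near 3 million CD4+CD25− cells, or 20 million splenocytes. This is the decision that matters most, and I will meet the deadline by starting sooner.
3. If we need more T cells, I will deplete B cells or purify CD4 cells. Sorting out Foxp3+ cells with a reporter would also work, but risks deaths before four weeks.
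4. I will pilot any new dose beside the old one, with histology fixed at day 28, because protected mice may never reach endpoint. Humane limits still apply throughout.
5. I will measure Foxp3+ cells among blood CD4 cells on days 14 and 28. By day 28, roughly 3–4% would suggest disease and 8–9% protection, although these are not validated cutoffs.
6. I will call a mouse protected only after seeing its colon sections. Good weight and plentiful regulatory cells can coexist with severe colitis.

I will not compromise at 30 million without a pilot. The evidence is limited, intermediate doses are unmapped, and our microbiota or depletion efficiency could shift the threshold.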